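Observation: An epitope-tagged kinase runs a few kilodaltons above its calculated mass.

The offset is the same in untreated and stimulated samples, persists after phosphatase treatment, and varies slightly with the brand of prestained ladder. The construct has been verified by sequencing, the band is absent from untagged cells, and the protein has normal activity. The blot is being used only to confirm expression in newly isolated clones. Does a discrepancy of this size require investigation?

No. An offset of a few kilodaltons is within the normal accuracy of SDS-PAGE, and your controls already establish that the band is the tagged kinase.

Two ordinary effects are enough to explain it:

- Mobility depends on amino acid composition and SDS binding as well as mass. Acidic or proline-rich stretches often slow a protein, as do many epitope tags, particularly in tandem repeats.
- Prestained ladders give only approximate sizes because the attached dye alters migration, which is why your estimate changes with the brand.

Carry on screening the clones, with the verified sample and an untagged control on each blot, and score them by comigration with the known band. Record the apparent mass along with the gel type and ladder so that the next person knows where to look.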